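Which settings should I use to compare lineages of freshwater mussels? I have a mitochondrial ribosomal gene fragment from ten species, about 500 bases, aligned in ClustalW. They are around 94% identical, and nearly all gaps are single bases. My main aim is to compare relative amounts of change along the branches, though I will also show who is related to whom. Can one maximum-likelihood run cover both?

Do two runs. Use a per-column indel model for relative branch lengths, and treat gaps as missing for relationships.

The reason for splitting them is ClustalW. It collapses some gaps into mismatches, so the indel model reconstructs events for bases that share no ancestor. At your similarity, that is already enough to turn its clear lead on topology into a small loss. Its lead on a score that includes branch lengths can persist at around ten percent, provided gaps are short like yours.

Support for this comes from a narrow range of simulations, so try it on mussel-like data. Evolve sequences along known trees, degap them, and realign exactly as before, aiming for your identity and gap content in the realigned files. Fit both treatments before and after realignment. Rescale every tree to a mean branch length of one and measure branch score distance to the truth. Separately, compare topology success rates with 100 × (indel − missing) / max(indel, missing), bootstrapping over trees. Base each decision on the realigned files.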